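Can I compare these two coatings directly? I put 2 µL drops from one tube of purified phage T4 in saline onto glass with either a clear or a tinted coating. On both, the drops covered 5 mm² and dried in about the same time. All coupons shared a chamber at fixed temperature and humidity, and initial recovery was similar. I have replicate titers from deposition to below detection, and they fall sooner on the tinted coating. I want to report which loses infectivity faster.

Yes, go ahead with the direct comparison. Identical drops become misleading when they bead on one surface and spread on another, because the smaller footprint holds more infectious units per area and tends to stay detectable longer. Your drops came from one tube and covered 5 mm² on both coatings. Concentration × volume / wetted area is therefore already equal, and there is no reason to adjust the inoculum or repeat the experiment.

For each coating, fit log titer against log time, excluding time zero and allowing the curve to bend. Use the same detection limit for both, and estimate when each curve crosses it. Report those times and their difference or ratio, with confidence intervals. Include the dose, footprint, drying time, temperature and humidity in your methods.

If the interval supports a difference, you can say that T4 loses infectivity sooner on the tinted coating under these conditions, and that spreading does not explain it. The data do not identify the mechanism or tell you what happens on soiled or continuously wet surfaces.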